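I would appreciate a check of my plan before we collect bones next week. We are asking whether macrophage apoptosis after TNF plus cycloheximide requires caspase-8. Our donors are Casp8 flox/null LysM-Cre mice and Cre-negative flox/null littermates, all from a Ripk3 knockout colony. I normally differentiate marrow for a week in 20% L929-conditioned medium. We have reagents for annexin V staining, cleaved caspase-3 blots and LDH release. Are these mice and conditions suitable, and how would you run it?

Yes, go ahead with your mice and your usual medium.

Flox/null donors are a concern when necroptosis is intact. In that setting, one excision may strip early progenitors of caspase-8 and kill them, leaving a culture of cells that avoided deletion. The alternative there is flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, although results across labs are uneven and it needs checking locally.

Your entire colony lacks RIPK3. Progenitors that lose caspase-8 cannot die by that route, so the selection pressure is absent and the null allele just makes deletion easier.

1. Confirm each donor's Casp8, Cre and homozygous Ripk3 knockout genotypes, and match the groups for age and sex.
2. Flush the marrow and culture each mouse separately in complete DMEM with 20% L929-conditioned medium from a single batch. Feed on day 3 or 4.
3. On day 6, count the cells and replate at equal density. Stain a sample for CD11b and F4/80.
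4. Check excision by PCR and protein loss by immunoblot, because LysM-Cre can be incomplete at any locus.
5. On day 7, treat with vehicle, TNF alone, cycloheximide alone or both. Use doses first titrated on Cre-negative cells, so that cycloheximide alone causes little death.
6. Take an early and a late sample, including floating cells. Measure annexin V with a viability dye, cleaved caspase-3 and LDH.
7. Compare the treatment response between genotypes, counting each mouse as one replicate.

If the apoptosis requires caspase-8, the Cre-positive cultures should be largely protected. Judge any residual death against the amount of caspase-8 remaining on the blot. When you write it up, state that both groups were RIPK3-deficient, since cells that retain RIPK3 can undergo necroptosis under this treatment.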